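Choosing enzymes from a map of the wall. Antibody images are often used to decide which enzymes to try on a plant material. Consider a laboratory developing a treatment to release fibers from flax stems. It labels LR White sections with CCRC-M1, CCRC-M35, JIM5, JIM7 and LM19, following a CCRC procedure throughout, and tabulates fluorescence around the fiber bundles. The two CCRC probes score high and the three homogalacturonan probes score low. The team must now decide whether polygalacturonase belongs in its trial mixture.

Omitting the enzyme on this evidence would be premature. The low scores all belong to rat LM and JIM antibodies, whose binding can be inconsistent in the 500 mM NaCl customary for mouse CCRC antibodies. A table that divides along antibody series may therefore reflect the buffer. A faulty anti-rat secondary produces the same division, and no control processed solely in high salt can tell the two apart.

A sound map requires two solutions of 10 mM potassium phosphate, pH 7.2. Slides for CCRC probes receive 500 mM NaCl (29.2 g/L), while separate slides for LM and JIM probes receive 100 mM (5.84 g/L). The lower concentration must be used in every buffer wash and in the secondary diluent, where the attached primary spends an entire incubation. Extending it to the blocking and primary steps is prudent. Each probe's buffer is held constant among samples and reported with the data.

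Existing low scores are checked by labeling replicate adjacent sections at both concentrations, with no change in lots, dilutions, times or exposure. Known positive tissue accompanies both sets, as do no-primary controls, because reduced salt can raise nonspecific fluorescence.

Three outcomes guide the decision. Restored specific signal at 100 mM means that the labeling must be repeated and the table rebuilt before enzymes are chosen. Poor labeling of positive tissue in both sets directs attention to the secondary and primary antibodies. Faint flax beside bright positive tissue at 100 mM indicates few accessible epitopes. Even then, homogalacturonan may be present but masked or unsuitably esterified for the probe, so its absence has not been shown.

The 100 mM figure is a working value drawn from one laboratory's practice with Arabidopsis, and the paired sections show whether it helps in flax. It offers no grounds for altering a successful procedure in ordinary PBS or TBS.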